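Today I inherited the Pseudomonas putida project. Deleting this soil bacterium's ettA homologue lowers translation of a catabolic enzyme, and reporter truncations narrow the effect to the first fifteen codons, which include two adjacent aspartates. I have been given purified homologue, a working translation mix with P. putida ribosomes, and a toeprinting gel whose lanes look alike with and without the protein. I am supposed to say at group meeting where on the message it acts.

I cannot rule out the aspartates from that gel. If they make ribosomes let go, there would be nothing left to give a band. I need a way to hold the complex in place.

For E. coli EttA, changing both catalytic Walker B glutamates to glutamine gives EQ2, which binds and cannot leave. I will make the equivalent, keeping it repressed until induction because it may stop growth. The evidence for trapping is thin even in E. coli, so I must validate it here.

I need six reactions: buffer, active protein and EQ2, each on the native message and an asparagine version. I will start at 5 µM and include thiostrepton initiation markers, ribosome-free lanes and ladders. Some trapping at the start is expected, and if that is all I see, I will use less EQ2.

My candidate would be an internal EQ2 band missing from both the buffer lane and the asparagine EQ2 lane. Counting back 15 to 16 nucleotides gives its P site. I will check it with single reporter substitutions, and leave drop-off as a hypothesis until I assay released peptidyl-tRNA.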